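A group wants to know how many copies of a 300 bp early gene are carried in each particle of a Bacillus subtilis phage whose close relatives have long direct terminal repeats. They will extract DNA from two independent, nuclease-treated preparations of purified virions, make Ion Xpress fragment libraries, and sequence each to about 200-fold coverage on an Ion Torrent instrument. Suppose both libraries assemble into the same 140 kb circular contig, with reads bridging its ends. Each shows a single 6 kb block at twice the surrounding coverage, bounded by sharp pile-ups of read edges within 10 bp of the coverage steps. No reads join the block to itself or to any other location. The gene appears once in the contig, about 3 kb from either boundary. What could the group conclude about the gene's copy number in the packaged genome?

An assembler merges identical sequences, so one appearance in the contig does not tell me how often the gene occurs in a virion. A linear genome with the same sequence at both ends would collapse into a circle, with reads bridging the join and double coverage over the repeat. That matches these data and the phage's relatives. The gene must lie in the middle of the doubled block, since nowhere else on the circle is 3 kb from both boundaries.

What else could double the coverage? A tandem duplication would produce reads joining the block's end to its beginning, and a copy elsewhere would produce junctions with new flanking sequence. At 200-fold coverage, I would expect many such reads, and there are none. Replicating DNA from infected cells could overrepresent a region, but purification and nuclease treatment should remove it, and replication would give a slope in coverage. Amplification bias can recur between libraries, but it would hardly make a twofold step lasting 6 kb with stacked read edges at each end.

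Those edges are informative because fragmentation cuts at many positions, whereas a molecule's natural ends are available for adapter ligation at the same positions every time. The enzymatic shearing has some sequence preference, but I see no reason for that to bracket precisely the doubled block. Headful packaging could give one sharp edge at its initiation site, although its imprecise later cuts would blur the other. Two sharp boundaries in two independent preparations point to fixed termini.

Ion Torrent homopolymer errors and the 10 bp uncertainty could matter for naming the exact terminal bases. They cannot move a 300 bp gene out of a repeat when it has kilobases to spare. Coverage is a population average, but fixed ends and a twofold ratio leave little room for a substantial class of different particles.

I would conclude with high confidence, without further experiments, that the packaged genome is linear, about 146 kb long, and carries two copies of the gene, one in each terminal repeat.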